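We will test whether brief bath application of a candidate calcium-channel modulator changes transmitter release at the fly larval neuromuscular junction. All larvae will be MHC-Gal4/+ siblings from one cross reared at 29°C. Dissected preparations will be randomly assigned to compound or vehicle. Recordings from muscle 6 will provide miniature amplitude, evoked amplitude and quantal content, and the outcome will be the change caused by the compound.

The usual approach compares treated with untreated preparations, and its flaw is that any other difference between the groups gets credited to the treatment. That matters when driver-carrying larvae are compared with wild type, because a muscle driver such as MHC-Gal4 comes with smaller miniatures and higher quantal content even without a transgene.

Here, both groups share one genotype and one rearing temperature. Any offset is present in both, whatever its cause, so vehicle-treated siblings are the correct baseline.

We will record both groups in the same saline, interleaving them across sessions. For each junction, we will calculate quantal content as mean EPSP divided by mean mEPSP. We will then compare compound with vehicle for all three measures, treating the larva as the independent unit and reporting differences with confidence intervals. The amplitudes will show whether a changed ratio comes from the evoked response, the miniatures or both.

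No wild-type group or offset correction is needed. We will report the compound-versus-vehicle difference as the drug's effect in this genotype.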